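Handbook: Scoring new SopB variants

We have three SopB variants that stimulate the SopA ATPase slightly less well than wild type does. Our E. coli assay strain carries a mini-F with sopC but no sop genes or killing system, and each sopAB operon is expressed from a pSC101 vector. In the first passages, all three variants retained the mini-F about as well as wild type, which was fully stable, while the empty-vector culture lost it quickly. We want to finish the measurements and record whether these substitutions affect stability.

Near-normal retention can hide a substantial defect when the partition genes sit beside their centromere. Here the operon is already on a separate low-copy plasmid, so that concern does not apply. Finish the assay as usual.

1. Passage replicate cultures, selecting only for the pSC101 vector, so that cells losing the mini-F survive to be counted.
2. Keep wild type and empty vector in every run, because they mark the floor and ceiling of the assay.
3. Score the mini-F-bearing fraction, F, at the start and after n generations. Run stable cultures long enough for rare losses to accumulate.
4. Calculate L = 1 − (Fₙ/F₀)^(1/n). Loss per generation lets you compare runs of different lengths.
5. Check protein levels and plasmid copy number, since differences in either would confound the comparison.
6. Report each rate relative to wild type, alongside the empty-vector rate, so readers can judge the scale.

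If the replicates agree, record that the variants have no detectable stability defect under these conditions. That conclusion needs no new construct.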